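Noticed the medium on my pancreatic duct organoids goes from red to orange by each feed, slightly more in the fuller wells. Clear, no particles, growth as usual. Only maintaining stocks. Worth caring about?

No, that's normal. Phenol red turns orange as the cells release lactate and the pH drops a little, and fuller wells get there sooner. With clear medium and the usual growth, I'd carry on feeding every two to three days and splitting on your normal schedule.

I'd only change something in these cases:

- If wells go properly yellow before the next feed, they are outgrowing their medium. Split a day or two earlier or seed more thinly, especially if the organoids are darkening, collapsing or filling with debris.
- If all the wells become more orange than usual regardless of density, leave a well of medium alone in the incubator overnight. If that goes the same colour, check the CO2 level and the medium batch.
- If one well turns yellow overnight, goes cloudy or shows moving specks, discard it as contaminated and check the bottle you fed it from.

Judge the colour as soon as the plate comes out, because medium drifts pinker on the bench as it loses CO2. Before a long weekend, give the fuller wells some extra, say 700 to 750 µL instead of 500 µL in a 24-well plate. Since these are stocks, keep up your routine mycoplasma testing and have a few early-passage vials frozen, but this colour change doesn't call for anything extra.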